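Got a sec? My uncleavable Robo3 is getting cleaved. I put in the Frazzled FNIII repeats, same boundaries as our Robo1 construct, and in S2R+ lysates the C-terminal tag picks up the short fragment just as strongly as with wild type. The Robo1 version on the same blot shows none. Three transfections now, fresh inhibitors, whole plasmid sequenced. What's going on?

The Frazzled swap that protects Robo1 doesn't protect Robo3 in cultured cells, so your cloning and handling are probably fine. It also disrupts binding to RPTP69d, which raises Robo3 surface levels, so weak signaling from this chimera wouldn't show that shedding matters.

Why cleavage persists is unknown. Possibilities include:

- The site lies in retained juxtamembrane sequence, or the protease tolerates the replacement. Align the two constructs at the junction.
- A protease other than Kuzbanian cuts Robo3. Try RNAi against Tace and the furins.
- The fragment comes from intracellular processing of overexpressed protein. Try less DNA, and check whether the band is large enough to include the transmembrane domain. If it's smaller than the tagged tail, look for a cytoplasmic cut or internal start.

I'd first treat both Robo3 versions with kuz dsRNA for about four days, or 25 µM GM6001 overnight, using wild-type Robo1 as the positive control. Loss with both implicates Kuz, while loss with GM6001 alone suggests another metalloprotease. Run a tagged transmembrane-plus-tail construct as a size marker if you have one, and lyse one well in hot SDS to exclude clipping during extraction.

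Before rebuilding, pull down the wild-type fragment and map its N terminus by mass spectrometry. Try small deletions or substitutions there, keeping the native FNIII repeats where possible. Extending the swap to the transmembrane domain is a fallback, but is unlikely to restore RPTP69d binding. Before making flies, require reduced cleavage, co-immunoprecipitation with Slit and RPTP69d, and a surface-to-total ratio that still rises with coexpressed RPTP69d.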